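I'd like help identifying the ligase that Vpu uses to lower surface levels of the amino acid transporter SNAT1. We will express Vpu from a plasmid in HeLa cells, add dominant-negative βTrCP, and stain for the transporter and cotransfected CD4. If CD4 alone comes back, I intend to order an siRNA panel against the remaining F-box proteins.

CD4-only rescue can arise even when both targets need βTrCP: the construct misses some Vpu effects, possibly through side effects on the assay.

Test MLN4924 and dominant-negative Cullin1 separately, with and without Vpu. If either restores SNAT1, knock out both βTrCP paralogs and replace each individually, especially βTrCP2, Vpu's main partner against CD4 and tetherin. Look for downregulation to disappear and return. Vpu's serine mutant can also lose AP-1/AP-2 binding, so use it only as support. Keep βTrCP on your list and postpone the panel.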